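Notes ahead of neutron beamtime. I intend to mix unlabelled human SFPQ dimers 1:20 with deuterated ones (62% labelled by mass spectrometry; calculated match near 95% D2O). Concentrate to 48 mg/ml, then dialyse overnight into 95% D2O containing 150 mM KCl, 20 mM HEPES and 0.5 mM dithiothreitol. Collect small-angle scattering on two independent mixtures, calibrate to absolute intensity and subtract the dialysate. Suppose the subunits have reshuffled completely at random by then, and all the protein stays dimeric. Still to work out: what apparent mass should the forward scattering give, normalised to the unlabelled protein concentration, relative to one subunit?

I'll start with the counting. One subunit in 21 is unlabelled, so after random reshuffling each has a 4.8% chance of an unlabelled partner. If the deuterated subunits are invisible, about 95% of my visible mass scatters as single subunits and 5% as pairs, giving a weight average of 1 + 1/21, or 1.05.

But is a twentyfold excess really invisible? If r is the deuterated contrast divided by the unlabelled contrast, and f is 1/21, the apparent mass is (1 − f)(1 − r)² + 2[f + (1 − f)r]²/f. Each percentage point of D2O away from the match changes r by roughly 0.02. A one-point miss therefore gives about 1.02 to 1.10, and a two-point miss at worst about 1.2. To mimic intact unlabelled dimers, I would need to miss by six points or more. With deuteration measured, that seems unlikely, provided I use enough dialysate to dilute the incoming H2O several hundredfold. Water itself equilibrates within hours, so overnight is sufficient.

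Next I wonder about crowding at 48 mg/ml. Interference between dimers could greatly alter the forward scattering of uniformly labelled protein. Here the labels are randomly distributed, so at the match it acts only on the collective second term, worth about 0.1. Even halving or doubling that leaves me near one subunit. Larger assemblies could matter more, but I have assumed that everything stays dimeric.

Finally, the protein's hydrogen adds incoherent background that the dialysate lacks. I estimate roughly 0.01 cm⁻¹ or less, against roughly 0.14 cm⁻¹ of forward scattering from 2.3 mg/ml of 76 kDa subunits. That is a small, flat offset which I can remove using the high-angle data.

So I expect an apparent mass of about 1.05 subunits, roughly 80 kDa, clearly distinguishable from the two subunits expected without exchange.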